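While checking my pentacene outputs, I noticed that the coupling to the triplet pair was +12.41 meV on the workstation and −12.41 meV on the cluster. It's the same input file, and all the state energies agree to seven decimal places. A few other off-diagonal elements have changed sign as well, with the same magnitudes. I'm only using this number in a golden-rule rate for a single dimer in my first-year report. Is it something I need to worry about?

No, this is harmless. The overall sign of each orbital and electronic state is arbitrary, and different machines or linear algebra libraries can return either one. When a state changes sign, so do its couplings to all the states that didn't, which explains why several elements flipped while the energies stayed the same.

Your golden-rule rate depends on the coupling squared, so both runs give the same answer. Report the magnitude, 12.41 meV, and carry on.

Relative signs do matter if you later add up pathways, such as the direct and charge-transfer-mediated contributions, because they can interfere. In that case, take every matrix element from the same run, and the arbitrary signs will drop out of the rate.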